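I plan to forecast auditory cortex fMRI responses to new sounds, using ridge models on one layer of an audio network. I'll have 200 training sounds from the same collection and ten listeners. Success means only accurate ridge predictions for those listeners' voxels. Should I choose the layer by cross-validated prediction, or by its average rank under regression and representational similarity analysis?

Best answer. Use cross-validated prediction. I see why you hesitate, since a winner picked by one procedure can be repeatable and still owe its victory to that procedure. Vesicle fusion assays can replicate nicely, yet give another answer when the fluorescent probes trade places. Likewise, a region's "matching" layer can change when regression gives way to similarity analysis.

But that problem needs several defensible ways to measure the thing you want, as there are for resemblance to the brain. You have no such ambiguity, because ridge accuracy is itself your target. Its freedom to ignore irrelevant units will also be available in your final model. Tune the penalty and select the layer within the training sounds, refit, and report accuracy on an untouched test set.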